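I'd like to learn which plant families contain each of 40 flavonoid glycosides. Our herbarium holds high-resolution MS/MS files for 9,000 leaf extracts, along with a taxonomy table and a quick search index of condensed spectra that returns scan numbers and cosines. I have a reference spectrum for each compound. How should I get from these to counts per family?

The convenient route would let a condensed record stand in for the full one. Condensing probably removes some of the evidence that could refute a match, leaving shared features to carry the score. Different glycosides often yield the same dominant aglycone fragment, so I suspect your index would credit families with compounds they lack. That kind of overcount can be severe for lipids, though its size here needs measuring.

Use the index to collect candidates, and let the raw spectra decide what counts. Fetch each hit by scan number and recalculate the cosine on unfiltered peaks, paired one-to-one within 0.02 Da, with every peak contributing to the denominator. Start by requiring a score above 0.7 and three matched ions, reviewing sparse spectra by hand. The fraction surviving for each glycoside will show whether my suspicion holds. Then join the taxonomy table to the survivors and count them as putative matches.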